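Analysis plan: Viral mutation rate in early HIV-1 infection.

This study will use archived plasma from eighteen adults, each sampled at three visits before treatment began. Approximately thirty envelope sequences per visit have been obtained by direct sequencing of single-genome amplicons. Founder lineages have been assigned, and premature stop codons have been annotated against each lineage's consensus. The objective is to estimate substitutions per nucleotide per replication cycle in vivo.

The unit of analysis will be the independent mutation event. Genomes with stops can persist and propagate, so tallying sequences would risk scoring one mutation repeatedly.

We will first screen tryptophan codons for excess guanine-to-adenine changes in APOBEC3-preferred contexts, although these are much rarer in plasma than in cellular DNA. If editing is detected, its targets will receive a separate rate, with repeats merged only on evidence of common descent.

Remaining single-base stops will be pooled across each participant's visits, because removing duplicates visit by visit would miss persistence. Each combination of participant, founder lineage, position and substitution will contribute one event to N. Chance recurrence is negligible at ninety genomes per person.

The denominator T will sum possible stop-creating substitutions at retained sites across all sequences, including identical ones. We will report μ = 3N/T, assuming equally likely substitutions, with exact Poisson limits.

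Repeated stops will be tabulated, and a sensitivity analysis will count every occurrence. The primary estimate will be described as probably high, since unrecognised inherited stops and reverse transcription errors remain.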